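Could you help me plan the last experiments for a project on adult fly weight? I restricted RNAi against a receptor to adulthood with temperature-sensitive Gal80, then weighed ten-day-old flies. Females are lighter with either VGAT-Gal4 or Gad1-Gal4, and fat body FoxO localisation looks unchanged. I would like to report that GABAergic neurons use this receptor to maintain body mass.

Start by staining adult reporter brains for Ilp2 and GABA. In larvae, these drivers' common versions mark different, partly GABA-positive populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). Matching weights could thus have separate causes, although adult patterns need checking.

Next, try adult-restricted Ilp2-Gal4 knockdown, because normal FoxO cannot exclude IPCs. Wherever a driver labels them, add Ilp2-LexA and LexAop-Gal80, verify reporter loss, and reweigh each sex against matched controls. Full rescue implicates IPCs, partial rescue suggests several sites, and none points elsewhere. Meanwhile, describe the cells by driver name.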